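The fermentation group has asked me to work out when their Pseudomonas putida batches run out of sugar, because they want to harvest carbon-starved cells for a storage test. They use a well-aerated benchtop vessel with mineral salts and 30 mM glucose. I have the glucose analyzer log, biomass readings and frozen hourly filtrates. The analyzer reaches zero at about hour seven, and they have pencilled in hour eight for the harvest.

A zero on that analyzer does not establish starvation. P. putida can oxidize glucose to gluconate and 2-ketogluconate, which retain all six carbons and can feed the culture afterward. I would check this even in a relative with no annotated glucose dehydrogenase, since such Burkholderia can still leave most of their glucose in the medium as gluconate. The fraction varies even between colony variants, so I cannot borrow a correction.

I will quantify all three compounds in the starting medium and filtrates by proton NMR with an internal standard, concentrating on the hours around glucose depletion and continuing into stationary phase. Calling their summed concentration S, I get net carbon consumption from 6 × [S(0) − S(t)] mmol/L. If 14 mM of the acids remained at hour eight, the cells would still have 84 of the original 180 mmol of carbon per litre available.

I will plot S with biomass, check that growth fits the carbon removed, and recommend harvesting only after S is exhausted in replicate batches.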